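Skimming today's immunology reading, I'd have taken total surface MHC, the molecule that displays protein fragments, for a fixed baseline. But destroying an abundant protein with a tightly binding fragment can raise the total of the displaying MHC variant, probably because fragments are in short supply. Dividing the fragment's signal by that total shrinks its apparent gain.

What I take from this is that a treatment which relieves a shortage may lift the baseline too.

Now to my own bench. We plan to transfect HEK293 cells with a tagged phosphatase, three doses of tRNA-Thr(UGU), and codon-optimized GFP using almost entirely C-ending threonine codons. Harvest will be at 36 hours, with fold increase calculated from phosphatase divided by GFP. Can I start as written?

Again, signal and baseline draw on a supply that I'm topping up. The tRNA corresponds to the fragments, the phosphatase to the specific signal, and GFP to total MHC. I would underestimate the phosphatase's gain, or miss it if both rose equally.

The match isn't exact, since total MHC includes the signal, whereas GFP is a separate protein whose codons supposedly belong to another tRNA. Nevertheless, this scarce tRNA does raise optimized GFP in HEK293 cells, perhaps through broader wobble reading. Decoding rules can't certify my control.

Before starting, I'll change the denominator to total protein and calculate separate fold changes over zero dose for phosphatase and GFP. I'll include a dose series without phosphatase, and average independent transfections because loading won't correct for uptake.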